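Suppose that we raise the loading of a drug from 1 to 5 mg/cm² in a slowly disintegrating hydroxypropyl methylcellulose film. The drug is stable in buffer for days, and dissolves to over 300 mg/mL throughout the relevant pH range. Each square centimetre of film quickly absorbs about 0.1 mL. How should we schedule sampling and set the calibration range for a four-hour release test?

Decay in waiting samples is no concern, given the drug's stability. More striking is the rise in loading within a persistent gel. With amorphous, poorly soluble nanoparticles, that change can reduce even the mass released, probably because dissolved drug accumulates and precipitates before escaping. A faster-disintegrating matrix is then needed, since changing plasticizer doesn't help.

Such precipitation requires the liquid inside the gel to exceed saturation. Here, the entire 5 mg in 0.1 mL gives 50 mg/mL, under a sixth of the solubility, so that route to failure is closed.

Keep the polymer and plan an ordinary test. Sample three films at 5, 15, 30, 60, 120 and 240 minutes. Set the top standard slightly above total payload divided by medium volume, dilute serially to cover the early samples, and assay everything together afterwards.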